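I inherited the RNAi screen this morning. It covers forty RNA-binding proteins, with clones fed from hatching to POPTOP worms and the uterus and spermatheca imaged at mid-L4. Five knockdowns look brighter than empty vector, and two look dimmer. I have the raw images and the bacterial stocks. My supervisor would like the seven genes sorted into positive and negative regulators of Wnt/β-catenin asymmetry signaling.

My first impulse is to call the five bright ones inhibitors. But that rule would make lit-1 an inhibitor too, since losing this activator can double or triple the gonadal signal. The array can rise along with nuclear POP-1, so failed export may look like stronger signaling. That relationship is only a correlation, and labs disagree about it, so I need to see what happens on my own plates.

I'll start with sys-1 RNAi, which should leave about a tenth of the signal, and temperature-sensitive lit-1 animals warmed for their last day. My score will be (sample minus background)/(matched control minus background), with thresholds drawn from the scatter of the faint controls. For now, my columns will read "raises" and "lowers."

Next I'll put each bright hit's fragment into one vector with a pop-1 or sys-1 fragment. The extra fluorescence should go away, although that won't prove natural targets behave like the array.

Most of my time belongs to localization and fate. I need GFP::POP-1 and LIT-1::GFP images from the gonad itself, as a Western could average away a local shift. If nuclear POP-1 climbs while LIT-1 falls, I'll suspect export.

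With no validated gonadal target available, I'll use seam cells as indirect evidence. Our feeding schedule could miss that phenotype, so I'll feed mothers and weaken the RNAi for essential genes. I expect 16 per side in controls, fewer with anterior, unsignaled fates, and around 35–45 if POP-1 repression fails. Since either excess or insufficient LIT-1 reduces the count, I also want the posterior/anterior nuclear GFP::POP-1 ratio in seam sisters. A move from about 0.75 toward 1 would mean lost asymmetry.

Only then will I sort the genes. If a bright knockdown accumulates nuclear POP-1 and loses seam cells, that gene probably restrains POP-1 and may promote signaling. Anything without such support, including the dim pair, stays unclassified.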